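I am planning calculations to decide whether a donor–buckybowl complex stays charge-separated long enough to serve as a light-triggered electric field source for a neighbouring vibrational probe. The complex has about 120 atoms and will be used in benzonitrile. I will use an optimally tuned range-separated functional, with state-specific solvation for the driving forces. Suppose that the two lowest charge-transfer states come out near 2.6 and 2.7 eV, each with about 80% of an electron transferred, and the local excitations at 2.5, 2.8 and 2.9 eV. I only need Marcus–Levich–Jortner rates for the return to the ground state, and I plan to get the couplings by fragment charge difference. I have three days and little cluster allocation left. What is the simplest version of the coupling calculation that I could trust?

The cheapest option is two-state fragment charge difference between the ground state and each charge-transfer state. It is reliable if each pair contains only those two characters.

Your tuned functional addresses the usual underestimation of charge-transfer energies, and state-specific solvation addresses the driving forces, but neither removes state mixing. The large gap to the ground state is also insufficient reassurance, because the local excitations are as close as 2.6 − 2.5 = 0.1 eV and 2.8 − 2.7 = 0.1 eV. Transfer of only 80% of an electron could reflect ordinary delocalisation, but at those spacings it may signal local-excitation admixture. A two-state treatment would fold that contribution into the coupling, and the rate depends on the coupling squared. Different groups report mixed results on how much this matters for ground-state couplings.

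Adding only the nearest local state is hard to justify, since all three are close and mixing depends on coupling as well as spacing. Including them all costs little, because you already need those roots.

I would use one six-state fragment charge difference calculation containing the ground state, both charge-transfer states and all three local excitations. Build the full charge-difference matrix, including excited-to-excited elements, at one geometry and in one common solvent field so that the states remain orthogonal. Diagonalise it, group the resulting states as neutral or charge-separated, and transform the Hamiltonian into that basis. Then rediagonalise the Hamiltonian within each group and read off the elements linking the ground state to the two charge-separated states. Check that those states now carry close to one transferred electron.

I am fairly confident that this will give couplings adequate for rough rates, although I cannot say how far they will differ from the two-state values. Treat the resulting lifetime as an upper estimate, because the local excitation at 2.5 eV could provide a faster exit unless relaxation in benzonitrile puts the charge-separated state well below it.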